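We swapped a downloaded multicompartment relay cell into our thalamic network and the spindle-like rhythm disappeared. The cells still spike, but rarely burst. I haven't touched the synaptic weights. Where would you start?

I'd start with the new cell's resting potential in the network. Relay cells burst only after hyperpolarization removes T-type calcium channel inactivation, so one sitting too depolarized will spike without sustaining spindles.

Isolate one cell, hold it near -85 mV for 500 ms and release it to about -65 mV, alongside the old model. Then replay a reticular inhibitory conductance from the working network into both.

If it rebounds after the step but not the inhibition, adjust potassium leak or bias current until it rests around -65 to -70 mV, or matches the old cell. Then compare IPSPs. Unchanged weights can be much too weak for a larger cell with lower input resistance, so scale them to match the old hyperpolarization. Check that the synapses landed on the soma or proximal dendrites and kept their reversal potential.

If the step gives no burst either, check the T current. Confirm that it is present in the dendrites and that temperature and calcium settings match the authors' demo. In NEURON, celsius is global, so your network may override the value the download expects.

If both tests give bursts, compare their latency and spike count with the old cell's, and check that they recruit reticular cells. As a fallback, transplant the old T and h mechanisms and retune their densities.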